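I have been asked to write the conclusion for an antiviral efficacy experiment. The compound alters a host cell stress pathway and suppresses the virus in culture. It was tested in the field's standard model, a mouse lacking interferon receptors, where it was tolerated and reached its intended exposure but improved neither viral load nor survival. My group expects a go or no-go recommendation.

My first instinct is no-go, since exposure was fine. But could the compound have worked in this animal at all? It relies on the host, and a stress mechanism may still need interferon signaling downstream. If so, these mice could erase the whole effect.

Before deciding, I need bone marrow-derived macrophages from this strain and from wild-type mice, given drug or vehicle under matched conditions at nontoxic concentrations. I'll measure viral RNA and infectious titer, making sure the wild-type cells support enough replication to show inhibition. Baselines may differ, so I'll calculate log10(vehicle titer / treated titer) within each genotype and test the genotype-by-treatment interaction.

If both respond, the animal failure becomes more credible. If neither does, the activity may be confined to certain cell types. If only wild-type cells respond, I'll write "unresolved in vivo" and request testing in an interferon-competent system, without recommending advancement.

The evidence for this kind of false negative is thin, so I would confirm any difference by receptor blockade before attributing it to interferon.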